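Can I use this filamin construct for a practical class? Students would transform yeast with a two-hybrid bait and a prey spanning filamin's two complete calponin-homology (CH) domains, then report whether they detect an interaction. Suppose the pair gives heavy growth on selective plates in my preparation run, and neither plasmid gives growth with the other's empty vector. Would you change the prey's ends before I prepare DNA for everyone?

Keep the prey exactly as it is. Its ends would deserve attention if you were mapping a site or facing faint growth, because complete domains can retain an element that suppresses the signal. For example, βII-spectrin lacking CH1 responds weakly to paralemmin-1 until the first CH2 helix is removed too. In those circumstances you would compare preys with and without that helix. Your pair already gives a strong, specific signal, and the students only have to detect it. Prepare the existing plasmids and both empty-vector controls for the class.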